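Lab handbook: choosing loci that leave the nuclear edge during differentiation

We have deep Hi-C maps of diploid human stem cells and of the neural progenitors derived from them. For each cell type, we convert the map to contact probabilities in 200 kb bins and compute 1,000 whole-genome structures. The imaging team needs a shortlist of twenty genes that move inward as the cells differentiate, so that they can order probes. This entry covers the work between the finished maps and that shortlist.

Most contacts between chromosomes are individually rare, but there are so many that together they determine where chromosomes sit. Removing everything below about 1% distorts radial positions, and the shortlist inherits the errors from both cell types.

1. **Set the final interchromosomal cutoff to about 0.002, separately from the intrachromosomal cutoff.** This choice matters most, and 0.008 is still too high. A contact of probability p occupies about S × p of S structures, so you will keep contacts found in just two of the 1,000. They are needed even though they lie near the sampling limit.

2. **Introduce contacts from most to least probable.** Suitable last stages are 0.02, 0.008, 0.004 and 0.002. Within each stage, alternate between assigning contacts to structures and optimizing coordinates until convergence, so that new restraints enter a settled population.

3. **Repeat from independent starts.** Compare radial profiles and A/B compartment segregation over the last stages. A shift between cutoffs that exceeds the spread between runs means that positions still depend on the cutoff. Never stop early because violations are low, since omitted contacts cannot register as violations.

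4. **Test each cell type against unfitted data.** Use lamin DamID, TSA-seq or existing images, because a well-folded chromosome can still be misplaced.

5. **Add restraints where the data need help.** Lamin DamID and FISH together can compensate for a library poor in interchromosomal contacts. Consider DamID for flat nuclei too. Anything fitted no longer counts as validation.

6. **Rank genes by their change in mean radial position.** Keep only changes that clearly exceed variation between runs.

The value 0.002 rests on idealized simulations, with lower cutoffs and ligation noise untested. If you change the bin size, population size or software, simulate a map from a known population, rebuild it three times at each of several cutoffs, and choose one that recovers the known profiles.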